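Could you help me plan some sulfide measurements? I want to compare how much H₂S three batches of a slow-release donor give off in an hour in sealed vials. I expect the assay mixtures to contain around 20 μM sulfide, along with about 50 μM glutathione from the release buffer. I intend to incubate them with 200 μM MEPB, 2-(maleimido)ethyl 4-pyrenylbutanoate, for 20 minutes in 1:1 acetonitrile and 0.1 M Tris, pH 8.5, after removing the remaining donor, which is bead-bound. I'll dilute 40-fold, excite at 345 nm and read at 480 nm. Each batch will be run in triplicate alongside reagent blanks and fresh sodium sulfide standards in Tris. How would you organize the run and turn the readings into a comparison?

My first thought is that glutathione will compete for the maleimide. It can consume 50 μM of probe, and 20 μM sulfide needs another 40 μM, leaving about 110 μM spare. Glutathione would have to roughly triple to exhaust it. Its adduct also carries only one pyrene, so it should not give the 480 nm excimer signal of the sulfide-bridged dimer, particularly at 5 μM total pyrene after dilution.

I also wonder about H₂S escaping during bead removal. At pH 8.5 only a few percent is in the volatile form, so the vulnerable period is before the sample reaches the assay buffer. Small headspaces and quick, uniform transfers should keep losses minor.

I would therefore run it as planned. Use equal donor amounts, stagger the vials so that each gets exactly one hour, and interleave the batches. Take blanks and fresh standards, spanning about 0–40 μM in the assay mixture, through the same reaction and dilution. One standard containing release buffer will confirm recovery. Subtract the blank, read concentrations from the curve, and correct for dilution into the assay, but not for the shared 40-fold step. Multiply by release volume and report each batch as nanomoles of sulfide recovered per milligram of donor after one hour, with its spread and ratio to a reference batch.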